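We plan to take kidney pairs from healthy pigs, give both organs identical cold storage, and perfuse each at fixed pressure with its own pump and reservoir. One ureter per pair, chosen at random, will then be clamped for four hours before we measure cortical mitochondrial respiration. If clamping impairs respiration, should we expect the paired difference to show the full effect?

Storage injury is the obvious concern, but both organs get the same storage, so it favours neither.

What caught my eye was the closely matched control, since an intervention that also reaches its control distorts the comparison. In bacteria, for instance, the regulator LuxR and its inducer can suppress the very promoter used as a standard, inflating everything measured against it. Likewise, after 14 days of one-sided obstruction in a living mouse, mitochondria in both kidneys can be impaired, and estimating the loss takes sham-operated animals.

That requires a route between the organs, such as shared blood, nerves or a transferred workload. Yours are on separate circuits before the clamp goes on, so it cannot influence the open kidney. Yes, expect the paired difference to estimate the full effect under your perfusion conditions. Report clamped minus open, with its confidence interval.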